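Samples left in reactive surroundings keep changing until they are measured. Certain vaccine proteins, for instance, survive well in warm saline but lose all detectable antibody binding within days in a carbomer-lecithin adjuvant. Nobody knows why, and a high melting temperature is no guarantee against it.

Likewise, a truncated protein can disappear from chilled lysate during a binding assay, despite standard protease inhibitors, and so seem unable to bind its partner. The proteasome may be responsible. The mechanisms may differ, but both proteins change during a wait that looked safe.

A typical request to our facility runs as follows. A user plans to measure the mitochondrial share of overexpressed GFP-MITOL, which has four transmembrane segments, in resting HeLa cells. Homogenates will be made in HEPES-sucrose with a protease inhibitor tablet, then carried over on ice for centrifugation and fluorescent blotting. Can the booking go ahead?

We would amend the plan first, because these homogenates also remain active. Membrane anchors, like heat stability, offer false reassurance, and the tablet again misses a suspect enzyme. That enzyme is p97, which probably continues extracting MITOL after lysis. The mitochondrial share would read low, and the remainder would be mistaken for a cytosolic population.

Because tagged MITOL can detach substantially during fractionation, please homogenise here, on ice, with the p97 inhibitor NMS-873 at 10 µM in the buffer. We will clear nuclei immediately and spin at 3,000 × g and 100,000 × g. The combined procedure gives usable fractions, but how much the inhibitor adds is unknown, so bring enough cells for a vehicle control.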